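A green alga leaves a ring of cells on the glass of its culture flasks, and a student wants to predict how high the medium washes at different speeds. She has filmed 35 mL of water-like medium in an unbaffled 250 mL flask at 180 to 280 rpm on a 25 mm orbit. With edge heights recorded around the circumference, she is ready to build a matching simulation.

Each height records where moving liquid meets glass. An orbit of diameter d₀ at n revolutions per second supplies a rotating acceleration of (2πn)²d₀/2, so apply this alongside gravity in a volume-of-fluid solver.

To climb, liquid must cross from the rounded base onto the cone. Real glass changes direction gradually there, so the model must too.

For maximum inner radius R and corner radius r, a point that has turned through θ from the floor lies at height r(1 − cos θ) and radius R − r + r sin θ. At 90° the wall is vertical, but the cone leans inward by α. Equal slopes therefore require θ = 90° + α. Substitution puts the joint at height r(1 + sin α) and radius R − r(1 − cos α).

Stopping at 90° misplaces the wall by less than a millimetre, which static reasoning would dismiss. Yet crest and tail can drop by a centimetre or more, with a false shoulder at the joint, probably because the corner disturbs the passing flow. Contact angle and surface tension matter far less.

The loss is poorly known across speeds, so check the 0.5 liquid-fraction contour against the footage at each one.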